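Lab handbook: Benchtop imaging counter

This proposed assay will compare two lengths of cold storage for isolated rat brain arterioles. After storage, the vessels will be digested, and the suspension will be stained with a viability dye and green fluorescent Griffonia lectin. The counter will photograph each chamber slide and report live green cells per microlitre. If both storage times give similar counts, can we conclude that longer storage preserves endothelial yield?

These counts alone cannot support that conclusion. In rat brain arteriole suspensions made with Liberase TM and trypsin and stained in EDTA buffer, the lectin labels smooth muscle and misses endothelium. A camera sees the same labelled cells as a flow cytometer, so the green count could hold steady while endothelium is lost.

1. Co-stain a sample with lectin and anti-CD31, because results differ between labs and you need to know what binds here.
2. Add anti-CD11b in a separate colour, so that microglia and macrophages can be excluded. Use a cytometer if the counter has too few channels.
3. Run single-stain controls and score only live, single cells, since spillover and clumps can mimic double staining.
4. Record lectin-positive cells lacking both antibody markers as presumptive smooth muscle, because that identity needs confirmation by smooth muscle actin staining.
5. Accept the lectin as endothelial only if it marks CD31-positive cells and spares the rest, since otherwise it counts the wrong cells.
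6. Decide the storage time from live CD31-positive counts, because CD31 still identifies endothelium in these digests.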